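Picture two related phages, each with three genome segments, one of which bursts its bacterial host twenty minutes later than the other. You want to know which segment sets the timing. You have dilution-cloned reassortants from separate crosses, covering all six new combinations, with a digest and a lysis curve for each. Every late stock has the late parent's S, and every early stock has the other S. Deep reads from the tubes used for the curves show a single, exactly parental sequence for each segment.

Most of you would begin by lining up genotypes against lysis times and choosing the segment that matches. Here, you would be right.

When would that let you down? It happens when we take the word "clone" on trust. Several particles can land in the same dilution well, and the resulting culture can hold a segment from each parent while its digest appears to show just one. The culture can also carry mutations that no restriction site reveals. With only the gel to go on, you would sequence the stock you had assayed, purify it again, and see whether the descendants behaved alike.

Now recall where our reads came from. They came from the assay tubes themselves, and they revealed neither a second version nor a new mutation. We also have the exchange in both directions, from separate crosses. So go ahead with your comparison. Changing L leaves the timing alone, as does changing M, while changing S switches it. We conclude that S determines the difference in lysis time between these phages.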